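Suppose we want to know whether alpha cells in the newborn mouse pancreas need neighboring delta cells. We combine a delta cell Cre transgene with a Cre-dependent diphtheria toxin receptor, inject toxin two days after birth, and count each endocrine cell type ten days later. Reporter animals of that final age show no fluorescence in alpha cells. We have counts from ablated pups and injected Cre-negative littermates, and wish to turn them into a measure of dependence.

Let C be the control alpha cell count. If toxin directly removes a fraction d, and delta cell loss removes a fraction s of the remainder, then, ignoring replacement, the ablated count is

A = C(1 − d)(1 − s).

Percent survival, 100 × A/C, therefore gives s only when d is known. The obvious analysis sets d to zero because the final reporter is blank. However, d depends on receptor present at injection. Very little suffices, and fluorescence can disappear although recombination persists. Direct killing of half the cells would look exactly like dependence of half.

Hence we must map the reporter at injection age, treating faint populations as candidates and blank ones as specificity controls. Label does not prove killing, and corpses are cleared quickly, so we also stain daily for death and phagocytes. A brief peak may come five or six days late.

To isolate s, we ablate delta cells without the driver. We also ablate unintended populations alone, crediting delta cells with effects that only the first lesion reproduces.

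The timing comes from sparse evidence in brain and needs remeasuring in pancreas.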